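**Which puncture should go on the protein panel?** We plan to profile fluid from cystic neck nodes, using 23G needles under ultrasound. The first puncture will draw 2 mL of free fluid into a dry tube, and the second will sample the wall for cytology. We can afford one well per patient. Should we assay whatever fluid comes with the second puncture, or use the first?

**Best answer:** Choosing between successive samples can mean trading cleanliness against yield. When a trace of material is washed into a large volume, the cleanest sample may be too weak to read. That is the difficulty with solid nodes sampled without suction: a few microlitres are diluted about a hundredfold, and limited evidence favours the second pass, even if it is bloodier.

That trade requires a scarce sample, though. You will have 2 mL with no added buffer, far more than the panel needs. The second puncture offers nothing you lack and may add blood from the wall. Spin the fluid from the first, freeze the supernatant, and assay that.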